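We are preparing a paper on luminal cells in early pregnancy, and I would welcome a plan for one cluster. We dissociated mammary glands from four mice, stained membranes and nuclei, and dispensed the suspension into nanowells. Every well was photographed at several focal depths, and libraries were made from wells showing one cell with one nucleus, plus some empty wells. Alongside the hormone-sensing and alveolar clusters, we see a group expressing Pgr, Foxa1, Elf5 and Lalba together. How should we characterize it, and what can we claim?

Go ahead with standard cluster characterization. A profile like this raises concern when epithelial cells enter droplets unseen. Tight junctions can hold neighbors together through digestion and sorting, and estimated doublet rates can then climb to about 30%, which calls for comparing the cluster with a synthetic mixture of its parents. Your cell libraries, however, came from wells photographed with one cell and one nucleus. Attached pairs were excluded before sequencing, so you need neither that comparison nor a raised doublet rate.

1. Apply routine quality filters for library size, detected genes and mitochondrial fraction. Check that the group is not confined to one chip or dispensing run.

2. Use the empty wells to estimate ambient RNA, as you would for any secretory tissue. Confirm that both sets of markers stand above that background, particularly the milk gene Lalba.

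3. Normalize and cluster each mouse separately. See whether the group recurs and persists across reasonable clustering resolutions, then combine the animals for display.

4. Score the cell cycle. Pregnancy drives proliferation, so readers will want to know whether these cells are also dividing. Keep them in either case.

5. Score both lineage programs in each cell using broader gene sets. This shows whether the overlap involves whole programs or only a few genes.

6. Sum counts by mouse and cluster, then compare the group with each main luminal population, including mouse as a blocking factor. Report any distinguishing genes.

7. Give the group's frequency in each animal, noting that dissociation may recover cell types unequally. Include representative well images with the expression data.

If the signal passes these ordinary checks, you can state that individual luminal cells co-express the two programs in early pregnancy. Staining sections would add their location. Calling them bipotent progenitors would require lineage tracing or a functional assay, because expression alone does not show what a cell's descendants become.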